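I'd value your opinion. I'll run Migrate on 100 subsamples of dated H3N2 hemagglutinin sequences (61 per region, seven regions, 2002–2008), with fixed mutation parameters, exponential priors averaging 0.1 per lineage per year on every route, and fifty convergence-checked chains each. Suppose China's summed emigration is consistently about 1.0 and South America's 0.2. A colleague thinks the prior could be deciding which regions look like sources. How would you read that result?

The prior's contribution can be worked out directly. Each region has six outgoing routes averaging 0.1, so its prior total is 0.6, with a standard deviation of about 0.25. Uninformative data would leave every region's posterior mean near 0.6. A single prior draw could give 1.0 or 0.2, but converged estimates would not repeatedly favour the same region. China and South America have moved in opposite directions from an identical starting point, with equal sample sizes, so the asymmetry comes from the data. The prior more probably narrows the contrast than creates it.

Migrate's structured coalescent was developed for persistent populations with roughly steady sizes and migration rates, sampled at neutral loci without internal recombination. Hemagglutinin has effectively no internal recombination, and its rapid, dated evolution makes genealogies informative. It does experience selection and seasonal bottlenecks, so the rates are effective averages over the period. That can distort their magnitude, but reversing the order would require a fivefold relative bias. Moreover, the extinction of temperate lineages between seasons is part of what really makes a region a poor source.

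The result supports China as a substantially stronger source than South America among these seven regions during 2002–2008, and the prior is not deciding that order. The exact fivefold ratio is less secure, since weakly informed routes remain sensitive to the prior and overlapping subsamples understate uncertainty. A different prior mean would probably shift the values while leaving China above South America.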